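A chemist tagging ketones in river organic matter might assume that surplus reagent is merely wasted. In fact, for unknown reasons, a large surplus labels almost as poorly as a shortage. A response that is expected to level off can turn downward instead.

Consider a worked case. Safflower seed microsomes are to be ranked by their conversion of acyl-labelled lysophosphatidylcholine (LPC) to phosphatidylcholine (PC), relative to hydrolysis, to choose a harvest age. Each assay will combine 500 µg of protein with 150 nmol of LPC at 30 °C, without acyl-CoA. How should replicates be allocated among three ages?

This design also trusts a surplus to be harmless, and replication cannot recover product lost by overshooting. LPC corresponds to the tagging reagent, and 300 nmol/mg is some twenty times the usual endogenous 14 nmol/mg. Sparse evidence suggests that large excesses make free fatty acid the main product, by an unknown mechanism. Every age could then look poor at transacylation.

Spend the first material on measuring endogenous LPC per tube, E, at each age. Pilot 0.5, 1, 2 and 5 times E, then replicate independent preparations equally across ages, with added LPC, A, at or slightly below E. Rank them on PC plus its probable derivative, diacylglycerol, relative to fatty acid. For absolute amounts, scale specific activity by each preparation's own A/(A + E).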